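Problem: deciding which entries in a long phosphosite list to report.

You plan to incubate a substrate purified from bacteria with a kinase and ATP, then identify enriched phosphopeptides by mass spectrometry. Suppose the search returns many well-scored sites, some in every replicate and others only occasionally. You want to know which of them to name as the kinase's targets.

Even well-scored sites can appear without kinase, and one control can miss them. Not every lab sees the same thing, so check your batch. Take at least three substrate-plus-ATP reactions through the same digestion, enrichment and analysis as three kinase reactions, injecting a blank and the controls first. If carryover is contributing, that order should reduce it. Where controls stay clean, credit reproducible sites to the kinase preparation. Otherwise, begin by requiring a repeatable increase in normalised peak area, larger than replicate scatter, and report sites that fall short as possible targets.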